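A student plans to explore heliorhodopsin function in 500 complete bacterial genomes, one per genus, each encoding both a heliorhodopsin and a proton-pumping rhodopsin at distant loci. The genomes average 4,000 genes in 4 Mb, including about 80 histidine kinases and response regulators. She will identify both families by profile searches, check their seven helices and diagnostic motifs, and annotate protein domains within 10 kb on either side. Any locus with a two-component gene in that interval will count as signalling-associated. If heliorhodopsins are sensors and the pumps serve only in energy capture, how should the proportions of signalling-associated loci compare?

Heliorhodopsin loci should be signalling-associated more often than pump loci, provided that the sensors tend to be encoded beside two-component partners. The pumps should still score roughly 20–30% by chance.

At about one gene per kilobase, 10 kb on either side covers some 20 genes. Two-component genes make up 2% of the genome, so the chance of including at least one is 1 − 0.98²⁰, or about a third. Kinases and regulators often sit in pairs, which lowers this towards a fifth. A single heliorhodopsin next to a kinase therefore means little.

That background does not spoil the comparison, because both families come from the same genomes and are scored with the same window. The pumps estimate the chance rate, and functional linkage would add to it for heliorhodopsins. With 500 genomes, an excess of roughly ten percentage points should be detectable in a paired analysis such as McNemar's test. Such an excess would support a sensory role, although equal proportions would not exclude signalling through distant or different partners.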